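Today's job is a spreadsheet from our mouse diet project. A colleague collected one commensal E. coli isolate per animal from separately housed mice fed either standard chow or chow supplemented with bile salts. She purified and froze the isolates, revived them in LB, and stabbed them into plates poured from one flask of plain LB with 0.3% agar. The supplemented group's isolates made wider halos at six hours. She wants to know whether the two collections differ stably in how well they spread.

Bile and wider halos make me ask where the bile was. When it is mixed into soft agar, even at 0.1%, it can loosen the gel, and cells may travel farther without being any more motile.

Here it was only in the chow. The isolates were purified and regrown, and every plate came from the same flask of plain medium. Bile cannot have given one group a softer gel, so I have no reason to adjust agar concentrations.

Would testing without bile miss something? It could miss a temporary response that disappears when exposure ends. But she is asking about stable differences, so these are the right conditions.

I'll do the ordinary analysis. I will average any replicate diameters for each isolate, treat each mouse as one observation, and estimate the difference between diet groups with a 95% confidence interval using Welch's method. I'll plot the individual values too. If the difference holds up, I can tell her that isolates from the supplemented mice spread farther under identical conditions.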